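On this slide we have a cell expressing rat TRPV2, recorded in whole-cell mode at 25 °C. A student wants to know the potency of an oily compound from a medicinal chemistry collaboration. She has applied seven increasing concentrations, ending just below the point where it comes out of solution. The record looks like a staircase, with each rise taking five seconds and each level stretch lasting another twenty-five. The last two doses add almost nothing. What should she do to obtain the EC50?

A record like this arises because each new concentration shifts the balance between closed and open channels. The current changes while the population adjusts, and then it holds steady. That steady level is what a concentration-response equation describes.

With some weak agonists of rat TRPV2, the adjustment takes many minutes, and poor solubility prevents you from hurrying it with a higher dose. Sensitizing the channel can enlarge such responses while leaving them too slow. That is when you would give one heat ramp to about 60 °C in plain buffer and then apply all your doses at 42 °C.

Now look at her staircase. The adjustment is over in five seconds, and she waits thirty. She already has the steady levels, so she has no reason to heat anything. She measures each level, subtracts the current before drug, and fits I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient. Her final doses anchor Imax, and she reports the result for 25 °C at her chosen voltage.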